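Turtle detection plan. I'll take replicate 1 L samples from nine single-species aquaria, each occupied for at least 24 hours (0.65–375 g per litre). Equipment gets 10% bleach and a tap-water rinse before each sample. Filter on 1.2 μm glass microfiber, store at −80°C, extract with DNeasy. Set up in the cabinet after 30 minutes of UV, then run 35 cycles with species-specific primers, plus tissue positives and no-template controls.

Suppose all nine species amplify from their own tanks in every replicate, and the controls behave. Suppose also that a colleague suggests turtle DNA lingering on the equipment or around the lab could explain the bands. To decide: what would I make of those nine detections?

Let's draw the routes by which turtle DNA could reach a tube and compare their sizes. The intended route is a litre of water in which a turtle has lived for at least a day. Even our lowest loading, 0.65 g per litre, is equivalent to a 650 g turtle in a cubic metre, far denser than a typical pond. We should expect plenty of DNA from skin, faeces and urine.

Next we draw the equipment route. Ten percent bleach destroys DNA effectively given reasonable contact, and we apply it before every sample. Any surviving trace should be tiny beside what the next litre brings. Carryover from another tank would also be from the wrong species for the primers, and tap water is an implausible source of DNA from nine kinds of turtle.

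Then we have the laboratory route, through tissue extracts or old amplicons. The clean no-template controls argue against contaminated PCR reagents or setup. They don't cover filtration or extraction, so we can't exclude an occasional stray molecule there. But to overturn even one species' detection, we would need its occupied tank to yield no detectable DNA while contamination from that same species reached every replicate and missed the controls. To explain all the bands, we would need that nine times over. A water blank taken through filtration and extraction is worth adding, particularly for field samples where true signals are faint, but its absence doesn't make that account likely.

So we take the nine detections as real: the method recovers and amplifies each species' DNA from its own aquarium water. That is a sound proof of principle at these stocking densities, with sensitivity in natural waters still to be established.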